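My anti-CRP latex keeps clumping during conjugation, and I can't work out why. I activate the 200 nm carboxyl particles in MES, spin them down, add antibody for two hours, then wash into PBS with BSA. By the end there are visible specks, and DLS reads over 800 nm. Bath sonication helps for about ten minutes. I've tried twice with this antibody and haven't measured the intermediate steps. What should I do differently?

Most likely the particles are clumping during activation and the following spin, because activation removes the charge that keeps them apart. Too little antibody, which bridges particles, comes next, followed by the salt in PBS.

Run a small batch with DLS on the stock and after every step, then fix where the size first jumps.

1. If it's activation, use sulfo-NHS, which preserves negative charge, and less EDC. Start with 0.5% solids in 25 mM MES at pH 6, with about 2 mM fresh EDC and 5 mM sulfo-NHS for 15 minutes.
2. If it's the spin, use the gentlest one that recovers the particles, and disperse fully with brief probe sonication on ice before adding antibody.
3. If it's coupling, add the particles to the antibody with rapid mixing. Compare 50, 100 and 200 µg antibody per mg latex, and try dilute HEPES at pH 7.5.
4. If it's the final wash, block with 1% BSA before introducing salt, and replace PBS with 25 mM glycine at pH 8.2, containing 0.1% BSA and 0.05% Tween 20.

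Include a no-antibody control, and aim for a final size below about 260 nm. If only the antibody samples keep clumping, spin out antibody aggregates and desalt it, then try another antibody. Start with fresh latex, as the clumped batches are unlikely to recover.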